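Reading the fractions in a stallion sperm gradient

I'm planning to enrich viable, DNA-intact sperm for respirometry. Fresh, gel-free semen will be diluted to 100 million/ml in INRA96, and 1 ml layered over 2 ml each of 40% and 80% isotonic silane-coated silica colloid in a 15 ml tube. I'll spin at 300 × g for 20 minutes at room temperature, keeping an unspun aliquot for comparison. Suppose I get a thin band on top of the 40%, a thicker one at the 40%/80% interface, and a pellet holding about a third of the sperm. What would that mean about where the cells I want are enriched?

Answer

It comes down to what stops a cell at each boundary. Mature sperm with tightly packed chromatin and little residual cytoplasm are dense enough to pass through 80% colloid, and good motility helps them get there within a short spin. Cells with damaged membranes, retained cytoplasm or abnormal heads tend to be held higher up. Seminal plasma and most of the extender stay on top, with light debris collecting on the 40%.

Could that thick interface be good sperm caught in a traffic jam? Some will be, but you are loading only 100 million cells in 1 ml, which is a modest load for this tube, and removing the gel takes away the main source of viscous trapping. Twenty minutes at 300 × g is also a normal spin for these layers. Recovering about a third is quite believable for stallion semen, so it doesn't suggest that the separation stalled. Band thickness is a poor guide to quality anyway.

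Could bad cells be reaching the bottom instead? Hypertonic medium can shrink sperm and shift their density, but your colloid is isotonic. Freezing or cold shock could also alter how they sediment, whereas yours are fresh, in INRA96 and at room temperature. The gradient doesn't detect DNA breaks directly, so some damaged cells will get through. It selects properties that tend to accompany intact DNA, which is enough for enrichment. The pellet will bring a little colloid along, but that is largely removed in the usual transfer into respirometry medium and doesn't change which fraction you want.

I would read your pattern as an ordinary, successful separation: mostly debris and some dead cells on top, a mixed population richer in poor sperm at the interface, and roughly 33 million sperm in the pellet, enriched for viability and DNA integrity. I'm quite sure of the direction, and your unspun aliquot will show how large the gain is for this stallion. Take the pellet.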